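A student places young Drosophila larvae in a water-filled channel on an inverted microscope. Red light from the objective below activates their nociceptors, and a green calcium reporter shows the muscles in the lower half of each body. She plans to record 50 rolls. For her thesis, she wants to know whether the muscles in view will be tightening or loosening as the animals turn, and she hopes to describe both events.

1. What should she expect to see, and why?

About 40 rolls should show muscles contracting into the C-bend. Although withdrawal from harm might suggest the opposite, larvae roll toward nociceptive input. The lower nociceptors probably receive more light, and her section misses the far side, where muscles are relaxing. The explanation is a hypothesis and the proportion is approximate, so she should check her own counts.

2. If half the rolls turn clockwise, has she sampled both events equally?

No. Either direction can present contracting muscles to the lens. She must record direction and visible phase as separate variables, state the totals before discarding movies, and analyze each phase by itself. Only contracting views should supply onset times.

3. How could she get fifteen views of relaxation?

She could record about 15 × 6 = 90 rolls, or switch to activating the downstream Goro command neurons, which can reveal either phase, and measure the new yield. She cannot substitute muscles that vanish into the bend, because losing their outlines does not show that they have relaxed.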